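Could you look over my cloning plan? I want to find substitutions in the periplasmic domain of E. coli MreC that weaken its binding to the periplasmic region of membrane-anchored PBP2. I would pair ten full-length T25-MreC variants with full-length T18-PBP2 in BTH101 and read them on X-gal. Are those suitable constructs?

Yes, they are. Removing the anchor helps when you test MreC against itself, because some mutants that lose signal as cytoplasmic domains remain blue as whole proteins. Your binding site, however, is on PBP2 in the periplasm. An MreC domain left in the cytoplasm could never reach it, even with a wild-type sequence.

Put the tags on the cytoplasmic N termini, spot your ten pairs beside the unmutated pair and empty vectors, and check protein levels for any that fade. Go ahead with both anchors in place.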